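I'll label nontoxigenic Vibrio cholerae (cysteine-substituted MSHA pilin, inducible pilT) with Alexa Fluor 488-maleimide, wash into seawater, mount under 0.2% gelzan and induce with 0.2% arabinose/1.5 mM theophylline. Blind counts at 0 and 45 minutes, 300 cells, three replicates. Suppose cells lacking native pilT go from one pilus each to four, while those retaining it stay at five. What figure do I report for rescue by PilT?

Let's start with what we count, which is filaments containing pilin that met the dye before the wash. Pilin made afterwards is dark, so we could miss new pili. But labelled subunits in the membrane pool can be assembled later, and we do see three more pili per cell. Any wholly dark filaments would make us undercount, and could not create that rise.

Now suppose the induced PilT did nothing. Could arabinose, theophylline or 45 minutes under the pad produce the increase? They would have to quadruple piliation in the mutant while adding nothing to identically treated cells with native pilT. Those cells could be at a ceiling, so this isn't strictly excluded, and a deletion strain without the construct would settle it. Still, neither inducer has an evident way to bypass a missing motor, so without functional PilT we would expect counts to stay near one.

So we report a rise from one to four labelled pili per cell within 45 minutes, a fourfold increase that reaches 80% of the control level. As a single rescue figure, we use the fraction of the deficit recovered, (4 − 1)/(5 − 1), which is 75%.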